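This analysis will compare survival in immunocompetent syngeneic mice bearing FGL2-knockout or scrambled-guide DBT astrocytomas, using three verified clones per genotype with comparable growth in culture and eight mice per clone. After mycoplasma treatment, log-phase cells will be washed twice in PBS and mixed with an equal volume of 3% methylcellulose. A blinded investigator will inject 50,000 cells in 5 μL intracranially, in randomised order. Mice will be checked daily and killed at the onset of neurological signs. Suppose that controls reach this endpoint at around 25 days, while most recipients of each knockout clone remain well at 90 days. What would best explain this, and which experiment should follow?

A difference this large, repeated across three independent clones, would be hard to attribute to an off-target edit or an unusual founder cell. The clone will be treated as the unit of replication, with survival shown separately for each. Comparable growth in culture argues against a general proliferation defect. Mycoplasma treatment, washing and methylcellulose are common to both genotypes, and the controls reaching endpoint at about 25 days would show that this preparation delivers tumour-forming cells. With blinded injections in random order, occasional failed inoculations would not cluster in the three knockout groups.

The difference would therefore arise from how the cells fare in the host. FGL2 is a secreted immunosuppressive protein that can restrain dendritic cells and T cell responses, so its loss could allow the mice to reject the tumour. Survival alone cannot separate this from a non-immune requirement for growth in the brain, but the two explanations make different predictions. If immunity is responsible, removing it should restore lethal growth. If the cells simply cannot establish there, they should also fail in mice lacking that immunity.

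Brains from the 90-day survivors will be examined to distinguish clearance from small residual tumours. In the follow-up, control clones will be included under every host condition, because removing immunity may also accelerate their growth. The informative result will be whether the survival gap between genotypes closes.

The best explanation is that tumour-derived FGL2 protects DBT cells from immune control. The next experiment is to implant the same clones into immunodeficient mice and into syngeneic mice given CD8-depleting or isotype antibody. We expect knockout tumours to become lethal in the immunodeficient hosts, and also after depletion if CD8 T cells are essential to their control.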